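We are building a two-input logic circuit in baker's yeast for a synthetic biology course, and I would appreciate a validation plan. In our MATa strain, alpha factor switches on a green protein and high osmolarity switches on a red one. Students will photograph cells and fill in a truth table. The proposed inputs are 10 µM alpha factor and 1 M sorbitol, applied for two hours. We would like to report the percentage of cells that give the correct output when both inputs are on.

Most people would verify each input separately, apply both, and count every cell lacking a color as a circuit failure. That would misjudge your design. Sorbitol and high-dose pheromone together can leave about a third of yeast dead in two hours, and those cells can appear red while making no green protein. Students would record a logic error, and you might rebuild promoters that work perfectly well.

1. Make KCl your osmotic input. At 0.75 M with the same pheromone dose, it generally kills only around one cell in twenty.
2. Prepare the double-input solution as 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor in normal-strength synthetic complete medium. Add one volume to one volume of log-phase culture. Make matching solutions for the other three rows of the truth table.
3. Test survival in all four rows before the course. Take samples at the start, at two hours and at the endpoint, stain with 0.01% methylene blue, and count several hundred cells. The dead fraction is blue divided by total.
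4. If the double-input row loses far more than one in twenty, consult the single-input rows to choose which dose to lower. A milder option is 0.5 M KCl.
5. Run the parent strain without the circuit through every row to learn what false red looks like.
6. Track the outputs for about three hours before fixing the class readout time. Osmotic stress delays the pheromone response, so an early image can make a slow cell seem faulty.
7. Have students identify dead cells by the stain, never by output color. Calculate performance as live cells with both colors divided by all live cells, and report the excluded fraction beside it.

These survival figures have a narrow basis and may not hold for your engineered strain. Repeat the viability count whenever you change the host, doses, salt or order of addition.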